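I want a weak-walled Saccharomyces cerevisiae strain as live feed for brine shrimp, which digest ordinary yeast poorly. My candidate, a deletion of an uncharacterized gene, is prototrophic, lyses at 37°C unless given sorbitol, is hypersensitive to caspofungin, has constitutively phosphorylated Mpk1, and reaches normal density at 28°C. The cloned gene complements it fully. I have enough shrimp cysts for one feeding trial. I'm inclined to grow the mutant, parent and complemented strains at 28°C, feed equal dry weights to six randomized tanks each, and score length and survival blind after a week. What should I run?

Full complementation ties the phenotype to my deletion, and prototrophy removes an obvious nutritional confound. Normal density at 28°C means supply is no problem. Six tanks per strain should resolve a length difference of about 15% if tank means vary by 8%, which is adequate for a feed worth pursuing.

But do I know that these cells will be weak when eaten? They lyse at 37°C, some ten degrees above tank temperature, and sorbitol rescues them. Seawater is about one osmolar, close to the usual 1 M sorbitol, so my tanks may provide much the same support. That makes premature lysis and fouling unlikely, but it also means I cannot count on cells bursting in the gut. The shrimp must get through the wall during a passage lasting perhaps an hour.

None of my phenotypes measures that. Digestive enzymes probably have most trouble with the outer mannoprotein coat, whereas caspofungin sensitivity reports dependence on glucan synthesis. Constitutive Mpk1 phosphorylation suggests ongoing repair, which can add chitin and cross-linked wall proteins. My mutant could therefore be as hard to digest as its parent, or harder. I cannot tell which way it will go, and finding out with yeast costs a few days and no cysts. An enzyme test is only a proxy for the gut, but it is much closer than growth at 37°C.

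I will hold the cysts until I have grown all three strains at 28°C, harvested them as for feeding, and exposed them to Zymolyase in seawater without reducing agent. Over one hour I will follow loss of turbidity in samples diluted into water, against no-enzyme controls. If the mutant opens clearly faster, say twofold, and complementation reverses this, I will run the eighteen-tank trial exactly as designed. Otherwise I will keep the cysts for a better candidate.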